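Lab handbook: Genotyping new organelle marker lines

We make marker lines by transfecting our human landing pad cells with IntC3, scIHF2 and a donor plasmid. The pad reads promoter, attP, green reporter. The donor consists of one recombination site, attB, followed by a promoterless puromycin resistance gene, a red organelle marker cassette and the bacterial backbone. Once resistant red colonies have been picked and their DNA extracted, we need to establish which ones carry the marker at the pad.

1. Check the donor's sites, because they determine the map. When attL accompanies attB, IntC3 tends to insert the whole plasmid through attL, and attB junction assays miss it. Our donor has attB alone, so the standard attP × attB screen applies.

2. Open the circle at attB to position the primers. Expect pad promoter, attR, resistance gene, marker, backbone, attL, green reporter. The attL here is a product of insertion.

3. Amplify from the pad promoter into the resistance gene, and from the backbone into the green reporter. Both reactions are needed because color and drug survival can also result from insertion elsewhere. Include parental DNA to reveal nonspecific bands.

4. Subclone double positives and sequence both products, since a picked colony may be mixed and band size does not prove identity.

5. Confirm the internal order by PCR and run a Southern blot with a fragment reaching the genomic flank. Correct ends do not exclude rearrangements or extra copies.

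6. Freeze the clones that pass, recording that they retain backbone, as any single-site plasmid insertion does.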